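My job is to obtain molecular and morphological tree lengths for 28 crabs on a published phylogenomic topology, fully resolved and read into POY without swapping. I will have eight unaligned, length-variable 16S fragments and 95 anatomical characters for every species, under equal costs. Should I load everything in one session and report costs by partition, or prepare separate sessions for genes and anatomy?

Loading them together makes me pause, because adjustable data can be bent toward their companions in a shared optimization. In a combined search, anatomy favors a tree and the nucleotides realign to fit it, hiding conflict. There I would fix structurally established sites and free only the ambiguous regions, keeping different helices apart.

Yet anatomy reaches the alignment only through the choice of tree, and here no tree is being chosen. Each fragment is optimized on the published topology, whether or not morphology is loaded. The partition costs simply add, so separate sessions would protect against nothing.

I will use one session, leave the fragments unaligned and report the two lengths.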